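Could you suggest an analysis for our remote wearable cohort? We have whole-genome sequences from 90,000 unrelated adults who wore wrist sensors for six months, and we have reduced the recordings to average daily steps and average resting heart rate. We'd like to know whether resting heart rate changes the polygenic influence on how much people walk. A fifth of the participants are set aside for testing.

Heart rate is heritable, and walking could modify its genetics. An interaction score multiplied by recorded heart rate would mistake that for your hypothesis, even with robust standard errors.

Train three scores: additive for steps (S_steps), variant-by-heart-rate for steps (S_int), and additive for heart rate (S_HR). In your reserved participants, verify that S_HR predicts heart rate, then test the product in:

steps ~ S_steps + recorded heart rate + S_int + **S_int×S_HR** + covariates.

Retrain with the roles reversed, and correct for both tests. Validation is largely simulated, so check false positives and power by simulating traits on your sequences.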